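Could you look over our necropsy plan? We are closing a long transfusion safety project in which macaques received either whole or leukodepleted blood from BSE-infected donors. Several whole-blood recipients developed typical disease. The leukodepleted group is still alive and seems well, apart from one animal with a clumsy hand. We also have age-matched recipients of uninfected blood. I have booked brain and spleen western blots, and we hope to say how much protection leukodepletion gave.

Please add spinal cord histology for every animal, including healthy ones and controls. Leukodepleted blood can cause spinal disease without classical vCJD, so your blots could mistake a changed presentation for protection. Macaque evidence is thin, and your own sections will show whether it applies here.

1. Record limb and tail weakness before necropsy, especially that hand.
2. Remove the entire cord with dorsal roots. Fix cervical, thoracic and lumbar levels, freezing only short intervening pieces, because lesions can be segmental. Fix half the brain, including brainstem, and half the spleen, and freeze the rest.
3. Run your blots, but stain all fixed tissues for prion protein (PrP) whatever they show. Score vacuolation blind against the controls.
4. Count abnormal PrP anywhere as infection. Count unexplained signs or excess lesions without PrP as suspected disease, which may still be transmissible. Negative PMCA or RT-QuIC cannot clear it.
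5. Calculate protection as 1 − (leukodepleted attack rate ÷ whole-blood attack rate), with confidence intervals, for blot-positive, all infected, and infected plus suspected animals.

Protection that dwindles across those three counts suggests atypical breakthrough.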